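In a mast cell line, acute killing by extracellular farnesyl pyrophosphate (FPP) can take roughly three to six times more FPP in calcium-containing physiological buffer than in plain saline with calcium added last, judging from separate titrations. Adding FPP straight to your usual buffer may therefore waste lipid or make cells look resistant.

In these cells, killing needs extracellular calcium, so adding calcium starts the reaction. However, pyrophosphates can form poorly soluble calcium salts, and high FPP concentrations can produce precipitate in Tyrode's buffer. Precipitation is one possible explanation for the dose gap. Alternatively, saline may itself sensitise cells because it lacks magnesium, glucose and pH buffering.

This recipe is workable, though the delay is not a proven improvement:

1. Wash cells twice in calcium-free PBS. Plate 100,000 per well in 80 µL calcium-free saline with propidium iodide (PI). Keep KCl at 0–5 mM, since high potassium delays or blocks death.
2. Include FPP-only and calcium-only controls. For a protective control, preincubate with 100 µM triphenylphosphine oxide for 20–30 minutes, which reduces PI uptake.
3. Add 20 µL FPP in saline, titrating final concentrations of 0, 6, 9, 12, 18, 30 and 60 µg/mL.
4. After 10 minutes, add CaCl₂ to 2 mM and follow PI fluorescence for about an hour. Inspect wells for precipitate.

In P815 mouse mastocytoma cells, expect a response from about 10 µg/mL. Calcium also triggers their death in HBSS lacking calcium and magnesium, but a dose saving isn't established there. Cell type and buffer may well shift the threshold, so retitrate when either changes.

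If a large screen or your conclusion depends on the format, first titrate FPP on one plate in calcium-first saline, calcium-last saline and your usual buffer. Match final calcium, and time readings from when both reagents are present. Keep the delay if calcium-last wins. If both saline formats win equally, use calcium-first saline. Otherwise, keep your usual buffer.

Direct addition is right when FPP is plentiful and you only need clear killing: 60–120 µg/mL in Tyrode's buffer works in these cells. To measure potency under tissue or plasma conditions, keep calcium present throughout, because any precipitation is part of the answer. When FPP is scarce, or before calling cells resistant, try saline with calcium added last.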